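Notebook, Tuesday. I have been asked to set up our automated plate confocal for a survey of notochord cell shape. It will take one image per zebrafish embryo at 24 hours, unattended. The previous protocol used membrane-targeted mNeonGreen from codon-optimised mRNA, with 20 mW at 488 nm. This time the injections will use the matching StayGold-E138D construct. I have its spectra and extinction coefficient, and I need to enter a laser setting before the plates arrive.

I should start at 40 mW and confirm it on a pilot plate. E138D yields about half of mNeonGreen's signal in embryos of this age. The purified-protein figures tempt me downwards, but they leave out how much working protein the animal holds. Even staying at 20 mW to be safe would underexpose about twofold. Nobody has established the cause of the shortfall.

Could I swap constructs? With mStayGold I would just keep 20 mW, and mBaoJin would still need more. The family's strength is resistance to bleaching, which hardly matters for one exposure, so I have no reason to hold back.

My factor of two comes from a different confocal, hence the pilot. I will give about 20 embryos each green construct plus equally tagged mScarlet3, about 40 pg of each mRNA, so that red accounts for injection dose. After imaging three fields per embryo at common settings, I will subtract laser-off values and average green/red by embryo. My setting is then 20 mW × mNeonGreen's mean ratio ÷ E138D's. Finally, I will check raw counts, because this assumes no saturation.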